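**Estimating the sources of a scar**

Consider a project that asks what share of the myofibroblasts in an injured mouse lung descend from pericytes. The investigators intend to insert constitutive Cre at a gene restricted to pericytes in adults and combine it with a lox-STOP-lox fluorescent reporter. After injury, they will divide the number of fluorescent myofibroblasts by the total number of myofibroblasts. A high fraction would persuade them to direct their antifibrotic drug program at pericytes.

A cell in such an experiment fluoresces because Cre removed a stop cassette, either in that cell or in any of its ancestors. Brief activity in an embryo can therefore label an entire mouse. Adult expression gives no assurance against this: at the BCMA locus, a direct reporter selectively marks antibody-secreting cells in blood and lymphoid tissues, while constitutive Cre activates a sensitive reporter body-wide. Similar behavior here would push the fraction toward one even if pericytes contributed nothing.

Begin with public RNA-seq, taking each stage from oocyte through implantation and early post-implantation development. A locus that is quiet in blastocysts can still fire afterward. Where transcripts appear, expect broad recombination. The first alternative to try is CreERT2, induced in adults before injury and accompanied by uninduced controls.

Regardless of the profile, breed heterozygous driver mice to the reporter. Survey uninjured lung and unrelated organs from the first litter, using Cre-negative littermates and pericyte markers. Commit animals to injury, and use the fraction to choose a drug target, only once that survey shows labeling restricted to pericytes.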